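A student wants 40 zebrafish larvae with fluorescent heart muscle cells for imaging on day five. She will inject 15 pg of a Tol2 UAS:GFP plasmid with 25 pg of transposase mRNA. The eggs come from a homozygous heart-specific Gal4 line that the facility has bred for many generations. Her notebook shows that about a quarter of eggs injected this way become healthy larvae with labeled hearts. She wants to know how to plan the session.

**1. Most people would first divide the larvae needed by the usable fraction. Is that appropriate here?**

Yes. The number to inject is the number needed divided by the fraction of injected embryos that end up both healthy and reporter-positive. Her fraction comes from the same line and procedure, so 40 divided by 0.25 gives 160 embryos. Adding a margin of a quarter for variation among clutches brings the total to 200.

**2. When does that calculation fail in a Gal4 experiment, and does this case qualify?**

It fails when the driver itself pushes the usable fraction close to zero. A ubiquitin-driven Gal4-VPR plasmid delivered with Tol2 transposase gives broad, sustained expression, and 15 pg can be expected to kill essentially all embryos by day five. The rare survivors probably express little driver, so injecting more is no remedy. One would switch to the better tolerated QF-VPR or limit the driver's expression.

Her doses look the same, but her plasmid encodes only GFP. All the Gal4 comes from an established line that makes it in the heart alone. Nothing in the needle can spread Gal4 through the body, so she has no reason to change drivers.

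**3. What should she do, from crossing to imaging?**

She should set up enough pairs the evening before to obtain several clutches. In the morning she should calibrate the drop volume, inject about 200 embryos at the one-cell stage with her usual mix, and keep some uninjected siblings to judge egg quality. She should raise them at about 28.5°C, removing dead embryos and refreshing the medium daily. Once the hearts are fluorescent, she should sort out the positive larvae. On day five she should choose 40 with normal anatomy and adequate brightness, image them, and record the usable fraction for planning her next session.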